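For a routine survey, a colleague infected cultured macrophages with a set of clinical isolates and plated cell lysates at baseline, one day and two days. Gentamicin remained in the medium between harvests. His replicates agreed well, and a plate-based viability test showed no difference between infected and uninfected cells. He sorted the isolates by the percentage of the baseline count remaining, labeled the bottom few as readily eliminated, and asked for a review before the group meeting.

A lysate count taken under gentamicin falls whenever a bacterium is killed inside a cell and whenever one passes alive into the medium. His percentages merge these two fates, so his bottom isolates could simply be the ones that leave most often. Good replication does not separate them, and neither does overall viability, which may barely move when a few dying cells discharge bacteria.

He should repeat the survey and capture what comes out. Baseline wells, washed and lysed after the high dose, supply L0. Each later harvest needs its own wells in the low dose. With two hours to go, he should wash these at least twice, plate the last wash to look for residual bacteria, and feed them antibiotic-free medium. At harvest, all of that medium comes off before any rinse and is plated, after centrifugation if necessary, to give S. Lysing and plating the cells beneath gives L.

S is trustworthy only if the bacteria have not multiplied meanwhile. How soon they restart is poorly established, and a flat optical density trace says little about sparse cultures. He should follow each isolate in the assay medium by microscopy or by serial plating of macrophage-free supernatant. Division within two hours calls for a shorter collection, with a check that release can still be detected. An overnight collection is unsuitable.

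His slide should rank by retention, L/L0, and also show the release fraction, S/(S+L), and total viable recovery, (S+L)/L0. The label "readily eliminated" is defensible only where retention and release are both low. Recovery leaves out everything the drug killed before collection, so getting the same order from it does not vindicate the original. He needs several collections to estimate cumulative loss, and ideally live imaging, since detached infected cells also end up in S.

Should release prove uniformly low at all times, his first ranking is adequate.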